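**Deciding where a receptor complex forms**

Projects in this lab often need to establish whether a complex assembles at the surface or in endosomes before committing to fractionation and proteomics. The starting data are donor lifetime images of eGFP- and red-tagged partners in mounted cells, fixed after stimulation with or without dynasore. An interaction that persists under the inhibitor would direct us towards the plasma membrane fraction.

1. **Test the inhibitor alone first.** Carry cell-free, untransfected and donor-only wells, plus vehicle counterparts, through to mounting. Dynasore's own green and red fluorescence can remain despite permeabilisation, borohydride and rinses. Evidence across protocols is sparse, so use your exact conditions.
2. **View both channels unprocessed.** Masking hides glowing mountant, which can make eGFP read near 0.7 ns rather than 2.0 ns and suggest a surface complex that does not exist.
3. **Use treated donor-only wells as a warning.** They cannot reliably correct the error, because expression and quenching alter the proportion of light coming from the drug.
4. **Cross-check the acceptor channel.** With polarised donor excitation, calculate anisotropy as r = (Ipar − G·Iperp)/(Ipar + 2G·Iperp), using parallel and perpendicular intensities and the detection correction G. FRET reduces r, so an increase alongside a shorter lifetime suggests contamination.
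5. **Replace a drug that fails.** Try dynamin knockdown, since images dominated by drug light cannot locate a complex.
6. **Confirm that uptake stopped before choosing a fraction.** Receptor vesicles can still form under dynasore.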